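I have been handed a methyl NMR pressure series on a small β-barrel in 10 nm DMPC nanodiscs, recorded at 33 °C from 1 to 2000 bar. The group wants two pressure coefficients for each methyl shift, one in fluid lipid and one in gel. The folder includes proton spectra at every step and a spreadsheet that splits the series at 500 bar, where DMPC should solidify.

Both slopes depend on that split, so I need to know where this particular sample gels. The spreadsheet's value suits empty discs. One small barrel can delay gelation by 600–650 bar, much like 10 °C of warming. My estimate is therefore 60 × (33 − 25) + 600–650, or about 1100 bar. Splitting at 500 would fill the gel fit with fluid points and the transition itself.

That offset comes from a single system, so I will plot our acyl-chain intensity against pressure and find the sigmoidal inflection. A smooth decline won't count. I will request an empty-disc series to measure the offset, and check that the inflection rises on warming and vanishes with a low-melting unsaturated lipid.

Then I can fit on either side, leaving out the transition region and tracking doubled methyl peaks separately. I will describe the upper range as having gelled outer lipids. Simulations suggest that the two shells nearest the protein stay disordered, although our spectra cannot distinguish them.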